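Anyone seeking receptors for the protein Tau would assume that an enzyme tag is harmless far from its known binding repeats. Yet APEX2 at the N-terminus can abolish binding to cells, probably by covering another binding region.

Parasitologists likewise expect a Toxoplasma kinase with a fluorescent degradation tag to work until its destruction is triggered. But the tag can impair gliding beforehand, probably through bulk, making the kinase look dispensable. Both tools alter the behaviour being measured.

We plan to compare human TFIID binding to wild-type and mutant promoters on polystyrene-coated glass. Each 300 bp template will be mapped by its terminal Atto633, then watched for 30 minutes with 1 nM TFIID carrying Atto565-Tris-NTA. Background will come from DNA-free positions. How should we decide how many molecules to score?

Here too, a molecule wearing a label stands in for the bare one, although attachments can block contacts or supply new ones.

| Carrier | Attachment | Possible error |
|---|---|---|
| Tau | Enzyme | Binding missed |
| Kinase | Fluorescent tag | Role missed |
| DNA | Atto633 | Binding added |

The last direction is particular to these labels: Atto633 can attract Atto565-Tris-NTA, though the evidence is only qualitative. False events would fall exactly on DNA and escape subtraction. If they independently affected a fifth of templates, a true 30% versus 8% would read 44% versus 26%. More molecules would only make that understated specificity more precise.

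Unlike the protein tags, this label is needed only at the start, so cut it off after mapping. Bleaching leaves remnants that may still stick. Put a unique NdeI site about six bases from the labelled primer's 5′ end. Map, digest in the chamber, wash, and exclude spots still fluorescent. Then add TFIID, and calculate your sample size from a pilot on these cut templates.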